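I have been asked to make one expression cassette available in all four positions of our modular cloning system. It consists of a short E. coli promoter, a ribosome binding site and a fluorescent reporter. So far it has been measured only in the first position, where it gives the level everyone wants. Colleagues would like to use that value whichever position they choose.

That value may not travel. Each position leaves a different four-base scar within reach of RNA polymerase, which can shift expression more than tenfold. Since everyone cannot keep the original junction, I'll measure all four and build a library in the worst, with 36 random bases between scar and promoter. Designing one supposedly neutral spacer would be a gamble. I'll screen about two 96-well plates for clones matching the first-position level, retest and sequence them, and distribute a spacer and promoter as one part once it holds that level in every position.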